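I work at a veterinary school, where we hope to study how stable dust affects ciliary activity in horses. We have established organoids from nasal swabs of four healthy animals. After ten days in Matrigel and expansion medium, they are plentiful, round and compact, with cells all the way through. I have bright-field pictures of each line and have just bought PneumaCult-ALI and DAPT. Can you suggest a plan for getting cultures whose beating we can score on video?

The detail that matters is that your spheres have cells all the way through. Embedded organoids normally project cilia into a central space, and without one they may complete differentiation with scarcely any visible movement. Lung protocols overlook this because their organoids are already hollow.

Try creating that space first. Wash out the expansion medium and give four days of Advanced DMEM/F-12 supplemented only with HEPES, GlutaMAX and penicillin/streptomycin, each at 1% of stock. Change it after two days, and withhold DAPT throughout. Use your pictures to verify that lumens have become larger and more common.

Next, move to fully supplemented PneumaCult-ALI, including heparin and hydrocortisone, with 10 µM DAPT, renewed every other day. Examine the cavity walls at around 400× after 6–10 days, recording what share of all organoids beat.

This approach comes from qualitative work on human nasal cultures, where experience across labs is mixed, and horses may respond differently. Split each animal's line between pretreatment and immediate differentiation before committing to the dust experiment.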